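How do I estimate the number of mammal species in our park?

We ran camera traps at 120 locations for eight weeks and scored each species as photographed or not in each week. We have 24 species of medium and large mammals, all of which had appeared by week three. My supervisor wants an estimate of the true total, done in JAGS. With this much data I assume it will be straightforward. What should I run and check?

Use a multispecies occupancy model with data augmentation. Append all-zero species, give every species an indicator w ~ Bernoulli(Ω) with Ω ~ Beta(0.001, 1), model site occupancy as Bernoulli(wψ), and monitor N = sum(w).

Your excellent coverage may actually make convergence harder. In this setup, JAGS produces its worst R-hats for N, beyond 1.5 and even infinite, when virtually every species was found, because w mixes so slowly. One untested explanation is that w can flip only while a species occupies no sampled site, which is rare for an included species across many sites. Sparse datasets generally mix better.

To see where you stand, average [1 − ψ(1 − (1 − p)^8)]^120 over a pilot fit's community distributions of occupancy ψ and weekly detection p. That is the expected fraction missed.

If it is almost zero, don't rely on a longer run. Initialize w differently for the added species in each chain, since chains frozen at 24 look deceptively precise. Inspect each N trace, check the hyperparameters' R-hats separately and report continued sticking.

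Beyond about 15–20% missed, expect a wide and frequently inflated estimate, however good R-hat looks.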